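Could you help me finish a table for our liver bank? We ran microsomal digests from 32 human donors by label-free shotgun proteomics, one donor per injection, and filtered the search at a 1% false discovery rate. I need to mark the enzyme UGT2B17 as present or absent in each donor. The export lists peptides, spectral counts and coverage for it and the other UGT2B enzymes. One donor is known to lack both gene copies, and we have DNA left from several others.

A quick table based on two unique peptides could credit the enzyme to donors who lack its gene. In families this similar, negatives can yield several such peptides despite your 1% filter. Carryover and misassignment from relatives are possible but unproven causes, and checking the preceding injection cannot catch misassignment. Insisting on zero peptides could leave you with no negatives at all.

1. Retain peptides matching UGT2B17 and no other family member, and map them onto the mature protein.

2. Count the residues they cover in at least one donor. This is the scorable region. Each donor's coverage is 100 × residues covered by exclusive peptides / scorable residues. Ignore the exported coverage, which usually includes shared peptides.

3. Select non-overlapping exclusive peptides spanning that region, and compare each one's counts across donors. Real protein gives substantial signal throughout, whereas background is scattered and far weaker.

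4. Plot coverage against mean count, and put cutoffs in the gap between groups. This comparison matters most. Your deletion donor shows your own background, which could be nothing or approach half the region.

5. Call nearly complete, consistently strong signal present. Call patchy traces absent, even with several unique peptides. Leave the rest unresolved, since strong but partial signal could reflect a divergent allele, truncation or fusion.

6. Repeat this for UGT2B7, which should be abundant in everyone. If it falls with your target, suspect loading or run quality.

7. Sequence DNA from representative donors, because this approach has had little validation and its error rates are unknown.

Define "absent" in the legend as no convincing evidence of intact protein, since very low expression can resemble gene loss. Without clear positives, enough exclusive peptides and two groups, report abundance instead.

Should you later mix donors in tandem mass tag batches, negatives can show nearly full coverage. Compare intensities with known negatives in the same batch and confirm independently.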